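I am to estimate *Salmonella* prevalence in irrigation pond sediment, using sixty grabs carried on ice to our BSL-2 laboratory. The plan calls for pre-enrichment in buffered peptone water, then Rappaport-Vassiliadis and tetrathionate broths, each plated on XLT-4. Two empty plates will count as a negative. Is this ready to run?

Both answers depend on surviving selective broth. When checks share a weakness, they can agree regardless of the truth. I remember that an antibody meant to validate a fluorescent reporter can bind a native fragment left in the reporter itself, guaranteeing overlap. My false agreement would be on absence, lowering prevalence.

With surface water, both broths can miss *Salmonella* that direct plating recovers, possibly because the cells are stressed. For sediment that is only a suspicion, but I want it tested.

I will therefore also streak every pre-enrichment onto XLT-4 on transfer day, incubate at 37°C, and read at 24 and 48 hours, watching for overgrowth. PCR-confirmed isolates found only there would show that the broths miss some. I will score "not detected" only if all three routes are negative.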